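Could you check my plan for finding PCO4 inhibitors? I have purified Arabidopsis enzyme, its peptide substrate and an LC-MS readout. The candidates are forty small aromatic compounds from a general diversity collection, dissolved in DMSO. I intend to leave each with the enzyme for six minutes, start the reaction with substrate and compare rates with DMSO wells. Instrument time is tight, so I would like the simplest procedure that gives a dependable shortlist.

A shortlist rushed out by skipping the six-minute wait could miss slow binders, so keep your preincubation.

That step causes trouble with PCO4 when the candidates are unreactive peptide mimics of its substrate. Meeting those first can speed the enzyme several-fold and disguise inhibition, so they should be screened by adding them with substrate. Your candidates are small aromatic compounds unrelated to the substrate, and the usual order is appropriate.

1. Prepare a double-strength enzyme mix at pH 8 containing 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate.
2. Prepare a double-strength substrate mix containing 40 µM peptide and 10 mM TCEP in the same buffer.
3. Add each compound to the enzyme mix at twice its intended final concentration, checking that it stays dissolved. Match the DMSO in all wells, and include replicate vehicle wells and a blank without enzyme.
4. Hold the mixes separately for six minutes at 25 °C. Stagger the wells so that every one gets the same wait.
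5. Combine equal volumes, giving 0.1 µM enzyme and 20 µM substrate.
6. Quench aliquots in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, and measure product.
7. Fit the linear portion of each curve and calculate R = compound rate / DMSO rate.
8. Shortlist compounds whose R lies below one by more than the scatter among vehicle wells.
9. Confirm each with a concentration series, keeping the same preincubation.

The DMSO wells account for the solvent and for ordinary activity loss during the wait, making them the right reference here. Report the preincubation time alongside any IC50, since a slow binder's apparent potency depends on it. You do not need to spend instrument time running the whole collection in a second order.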